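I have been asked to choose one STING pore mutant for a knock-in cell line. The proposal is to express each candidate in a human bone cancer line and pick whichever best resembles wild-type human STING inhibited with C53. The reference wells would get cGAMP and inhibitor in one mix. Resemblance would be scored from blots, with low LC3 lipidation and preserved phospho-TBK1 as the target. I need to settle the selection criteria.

The single mix in the reference wells catches my eye. In U2OS cells and fibroblasts, that treatment keeps STING out of the Golgi while phospho-TBK1 can persist, probably because C53 activates STING itself. Most LC3 puncta arise on post-Golgi vesicles. A mutant that merely travels badly might therefore match my reference, and we would build a whole line around it.

Findings on the trafficking block conflict between groups, so I need images from our line at our concentration. I will follow STING and Golgin97 for two hours with each compound separately, both at once, and C53 added later. That later dose belongs after Golgi arrival but ahead of lipidation, which in U2OS cells means 30 minutes after 1 µM cGAMP. There it spares transport and TBK1 activation while preventing lipidation, presumably by stopping proton flow.

Once the images confirm normal transit, delayed treatment will be my reference. I will image the mutants too, and shortlist only those that match its two-hour blot while both entering and leaving the Golgi.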